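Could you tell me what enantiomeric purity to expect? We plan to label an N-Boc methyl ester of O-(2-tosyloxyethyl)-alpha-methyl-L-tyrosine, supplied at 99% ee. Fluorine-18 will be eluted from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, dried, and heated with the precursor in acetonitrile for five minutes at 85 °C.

Expect about 99%. Your plan does resemble those in which a reactive step finds a second target, as when a kinase meant for a peptide probably also phosphorylates its linker and misleads the crystallographer. With ordinary N-Boc amino acid methyl esters, labeling gives nearly racemic product, probably because base removes the alpha proton. Tosylate barely helps, bicarbonate makes its eluate more basic, and bulkier protecting groups are the better remedy.

That reaction needs a hydrogen on the stereocenter, however, and yours has a methyl group there. It cannot enolize, so the configuration you buy is the one you keep. Stay with your precursor and cartridge preparation, and label as planned.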